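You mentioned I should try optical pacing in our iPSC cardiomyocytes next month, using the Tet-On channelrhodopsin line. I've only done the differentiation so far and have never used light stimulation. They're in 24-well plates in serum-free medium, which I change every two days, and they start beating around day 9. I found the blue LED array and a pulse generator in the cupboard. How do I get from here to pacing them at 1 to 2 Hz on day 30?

Add doxycycline about four days beforehand, then drive the LEDs with short pulses while filming contraction. Try a few spare wells around day 20, because Tet-On transgenes often silence during differentiation.

- This week, check that the array's driver accepts a trigger from the generator, and measure roughly 470 nm light at the cells, aiming for 1 mW/mm².
- From day 26, include 1 µg/mL doxycycline at each feed, leaving some wells uninduced as controls. Confirm reporter fluorescence if the line has one.
- On day 29, add 1 µM all-trans retinal and keep the plates dark, since serum-free medium may not supply enough cofactor.
- On day 30, switch to warm Tyrode's solution, because blue light generates toxic products in culture medium. Hold at 37°C and record the spontaneous rate under red light.
- Give 10 ms pulses in 30 second trains, starting just above that rate and stepping to 2 Hz. Find the lowest intensity at which every pulse gives a beat, then double it.

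You can't pace below the spontaneous rate, so fast wells may only follow 1.5 to 2 Hz. If beats are missed, try 20 ms pulses and more light. If expression is poor, try 2 µg/mL doxycycline, with electrical field stimulation as your fallback. Foil neighboring wells to avoid pacing them accidentally.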